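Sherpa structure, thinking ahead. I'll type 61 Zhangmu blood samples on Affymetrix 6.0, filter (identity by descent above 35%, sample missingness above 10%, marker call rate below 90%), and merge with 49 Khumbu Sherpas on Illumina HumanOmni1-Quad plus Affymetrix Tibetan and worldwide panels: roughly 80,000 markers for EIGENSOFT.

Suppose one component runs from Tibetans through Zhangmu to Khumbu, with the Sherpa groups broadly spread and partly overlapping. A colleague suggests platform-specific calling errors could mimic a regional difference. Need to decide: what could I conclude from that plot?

Your Khumbu genotypes pass through different probes and a different calling algorithm from everyone else's, so your colleague's mechanism exists. Call-rate filters remove failed markers but leave confident miscalls, and merging can flip A/T and C/G alleles. PCA then sums those errors into roughly the same displacement for every Khumbu sample. If that dominated, you would expect a distinct Illumina cluster, with Zhangmu and Tibetans together.

Your supposed plot behaves differently. Zhangmu separates from Tibetans within the Affymetrix data, individuals spread widely within each platform, and the Sherpa groups overlap across platforms. A platform offset could nudge the Khumbu mean, but would hardly produce all of that. Your relatedness filter also lets cousins and half-siblings through, although these would tend to form small outlying clusters.

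You could reasonably conclude that there is a real gradient, with Zhangmu Sherpas closer on average to Tibetans than Khumbu Sherpas are. That fits varying Tibetan admixture, though PCA alone cannot separate gene flow from drift. To answer your colleague, drop strand-ambiguous markers, build the axis from Tibetans and Zhangmu alone, and project Khumbu with shrinkage correction. I would expect Khumbu to remain at the Sherpa end.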